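An activity that has been restrained can still be sufficient for some of its jobs.

In fruit flies, a repressor stabilised by trimethoprim is meant to hold back neuronal gene knockdown during development. At 25°C it does so incompletely. The flies emerge in normal numbers, which suggests success, yet they can be poor climbers from their first day.

In mouse fibroblasts, large T protein curbs the damage regulator p53 well enough to allow indefinite growth. Heavy, lasting DNA damage can nevertheless turn on p53's targets, probably by activating the fraction that escapes. In each case, one outcome suggests a shutdown that another contradicts.

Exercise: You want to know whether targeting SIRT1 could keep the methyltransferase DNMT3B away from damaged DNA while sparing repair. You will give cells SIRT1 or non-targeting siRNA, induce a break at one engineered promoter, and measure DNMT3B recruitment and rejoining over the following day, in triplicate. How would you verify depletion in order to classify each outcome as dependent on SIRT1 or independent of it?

Solution: One incomplete intervention is being used to judge two outcomes, and the remainder may be too little for one but plenty for the other. The siRNA corresponds to the repressor or to large T. A weak western band, raised p53 acetylation and even lost DNMT3B recruitment correspond to normal emergence or indefinite growth, since none proves a shutdown. SIRT1 can still occupy the break, whose needs are probably small, so repair could be wrongly classed as independent.

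Verify depletion by ChIP for SIRT1 and its local substrate mark, H4K16ac, using primers adjacent to the cut. Include uncut cells and samples 0, 4, 16 and 24 hours after induction ends, since recruitment may only be postponed. Subtract IgG, correct the mark for total histone, and compare with the non-targeting cells. Whatever DNMT3B does, class unchanged repair as independent only if SIRT1 stays near background and acetylation stays raised throughout. Otherwise leave it unclassified, and repeat these measurements with a degron or knockout.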